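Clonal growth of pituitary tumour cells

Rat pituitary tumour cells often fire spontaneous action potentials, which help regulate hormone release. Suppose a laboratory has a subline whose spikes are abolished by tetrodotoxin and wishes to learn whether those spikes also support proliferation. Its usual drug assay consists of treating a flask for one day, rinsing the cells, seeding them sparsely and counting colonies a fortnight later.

For this question, the drug must remain present for the whole fortnight. Silenced cells can raise their excitability in compensation, so rinsing may release a burst of activity. The usual assay could then measure the consequences of stimulation and give the opposite answer.

Prepare three conditions: vehicle, continuous blocker renewed at each feed, and a 24-hour exposure followed by rinsing. Start with 1 µM tetrodotoxin and confirm that it keeps the cells silent. Treat a non-excitable line identically as a specificity control. Score colonies, since short-term viability may not change. In parallel wells, measure phospho-CREB, a marker of activity, before exposure, during it and repeatedly afterwards.

A loss of colonies under continuous block, with the control line unaffected, indicates that firing supports growth. A gain after rinsing fits the same conclusion, particularly if phospho-CREB overshoots.

Evidence for this reversal comes from neuroendocrine lung cancer, where rebound firing is inferred rather than recorded. Pituitary cells need their own check, ideally including calcium imaging, and no recovery period can be presumed sufficient.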